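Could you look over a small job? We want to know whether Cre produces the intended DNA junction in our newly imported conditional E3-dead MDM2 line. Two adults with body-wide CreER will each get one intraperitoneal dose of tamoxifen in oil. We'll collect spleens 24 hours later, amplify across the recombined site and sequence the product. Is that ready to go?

You are delivering the inducer by a somewhat stressful route to animals that it will make sensitive to stress, a pairing that can produce illness easily mistaken for the gene's own effect. In this line, a course of abdominal injections can severely damage the gut, probably because the oil provokes tissue in which p53 is rising. That is why a survival experiment should use subcutaneous dosing.

To mislead you, though, the injury has to influence what you measure. Some intestinal stress may well begin in your mice, but it cannot change where Cre cuts and rejoins spleen DNA. You are drawing no conclusion about health, and the animals won't be kept beyond the first day. Give the intraperitoneal dose, collect the spleens on schedule, and compare the junction with the allele's design.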